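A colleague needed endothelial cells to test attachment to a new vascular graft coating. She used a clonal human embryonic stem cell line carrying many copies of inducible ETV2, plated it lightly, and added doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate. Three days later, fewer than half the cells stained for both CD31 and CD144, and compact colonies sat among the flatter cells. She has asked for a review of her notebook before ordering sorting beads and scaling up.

The beads may be unnecessary, because her base medium is the likeliest limitation. It suits differentiation through mesoderm, but can support direct ETV2 conversion worse than even mTeSR does. Advanced DMEM/F12 contains insulin, which reduces purity at this stage. The compact colonies point to incomplete conversion.

She should repeat the three-day induction in plain DMEM/F12, adding 1 µg/mL doxycycline and nothing else. Cell numbers will drop, so leaving room for growth serves no purpose. Plating single cells the day before at 100,000–300,000 cells/cm², on Matrigel in mTeSR with ROCK inhibitor, will give the almost continuous sheet she needs. She can then reasonably expect more than nine cells in ten to carry both markers.

Expansion for the coating tests comes next. On day 3, she should replate about 30,000 cells/cm² on collagen IV in human endothelial serum-free medium containing 2% B-27 and 20 ng/mL FGF2.

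Not every lab sees this medium effect, so she should compare both media at matched density by flow cytometry before making a large batch.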